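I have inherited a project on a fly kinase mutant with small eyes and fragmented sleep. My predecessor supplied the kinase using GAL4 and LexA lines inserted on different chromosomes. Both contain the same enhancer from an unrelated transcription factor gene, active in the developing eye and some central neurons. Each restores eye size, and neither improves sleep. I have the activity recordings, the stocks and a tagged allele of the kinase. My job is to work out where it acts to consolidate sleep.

Split results like these usually arise because a gene works in several tissues and the driver reaches only some of them. They can also arise when the driver carries an enhancer fragment from the very gene being rescued, and that fragment disturbs one phenotype by itself. Switching activator and chromosome would then just carry the trouble along.

So where did our fragment come from? It belongs to an unrelated gene. Neither driver adds a copy of the kinase's regulatory DNA, so that concern does not apply, and missing cells are my sensible first hypothesis.

I will image the tagged kinase together with the driver pattern and list the kinase-positive populations left uncovered. Next I will try a pan-neuronal rescue, with the ordinary parental controls. If sleep recovers, I will narrow the region with sparser drivers, then knock the kinase down in the best candidates to see whether sleep fragments again. Should broad neuronal expression fail, I will consider glia, followed by timing, expression level, isoform and the stock's background.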